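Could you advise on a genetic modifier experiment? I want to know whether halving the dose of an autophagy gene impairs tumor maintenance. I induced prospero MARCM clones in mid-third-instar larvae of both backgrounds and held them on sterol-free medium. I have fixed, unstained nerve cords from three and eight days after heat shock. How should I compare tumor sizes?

Most people would threshold the GFP and compare volumes, but that could make a change in reporter expression look like a maintenance defect. After a week in these larvae, late-induced mutant neuroblasts seldom divide, and many are GFP-negative although they still contain Miranda.

Stain your samples for Miranda, GFP, DNA and phospho-histone H3. With the green channel hidden, trace connected groups of surplus Miranda-positive cells through each cord and count their members, accepting nuclear staining. Use controls matched for age and diet to recognize normal neuroblasts by their isolated, regular positions. Compare your backgrounds on these counts.

Next, reveal GFP and divide green members by total members for each background and day. Your modifier could change this fraction, so never borrow it from another group. Steady totals with a declining fraction mean that the label is fading. Declining totals call for death and differentiation assays.

Treating a cluster as a clone has not been verified by separate lineage tracing. Check that the two counts agree at day three and that uninduced cords lack clusters.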